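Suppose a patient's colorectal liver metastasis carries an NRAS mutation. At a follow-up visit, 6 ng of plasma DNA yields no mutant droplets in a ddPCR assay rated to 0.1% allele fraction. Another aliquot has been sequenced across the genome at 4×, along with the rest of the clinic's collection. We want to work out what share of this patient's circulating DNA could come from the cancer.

Let f be the tumor fraction. If every tumor cell is diploid and heterozygous at the locus, the allele fraction is f/2. At 300 copies per nanogram, we expect 300 × 6 × f/2 = 900f mutant molecules, so Poisson sampling gives P(none) = exp(−900f).

This bounds f only if the shedding cells carry the mutation and the assay detects it. A negative result verifies neither premise, so it cannot impose a ceiling.

Sequencing avoids those premises. A region with tumor copy number c has relative depth of approximately 1 + f(c − 2)/2. At f = 0.04, a single-copy gain shifts depth by just 2%, so small biases can mimic or obscure it. In practice, ichorCNA may plateau around 5%, fall under 3%, or return zero despite tumor DNA. Why datasets differ is untested.

The floor must therefore be measured. Process healthy plasmas absent from the reference panel alongside independently verified low-burden patient plasmas. An estimate within their range is unquantifiable, while one far above it is plausibly real. If f were 0.15, P(none) would be exp(−135), excluding unlucky sampling. Check that profile against the metastasis and neighboring draws.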